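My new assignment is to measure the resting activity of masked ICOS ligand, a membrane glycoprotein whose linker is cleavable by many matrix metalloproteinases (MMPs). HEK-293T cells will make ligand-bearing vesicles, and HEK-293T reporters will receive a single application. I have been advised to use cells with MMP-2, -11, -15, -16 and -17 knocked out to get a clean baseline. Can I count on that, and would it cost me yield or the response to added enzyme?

Yes, provided I use the knockout for both production and readout. For a masked membrane glycoprotein in a single-round assay, it removes the background without lowering yield, and added MMP-7 restores full activity. Ordinary HEK-293T cells can switch such a protein almost fully on with their own MMPs, even when it was made elsewhere. Nobody has established that fewer deletions or knockout producers alone are enough, so I won't take either shortcut.

The background differs between labs, though, and I should see how much we have before spending weeks on clones.

First I will tag the mask and blot undigested vesicles beside MMP-digested ones, probing for the tag and the ligand. Cut protein loses the tag and runs lower.

Then I will put equal amounts of my construct, unmasked ligand and a length-matched 3C protease linker version on the reporters, with mock vesicles for the floor. Digestion has to restore activity, since a broken ligand would pass for a well-masked one. My leak figure is (undigested − mock)/(unmasked − mock).

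If that figure is acceptable, I keep our current cells. If the 3C version leaks as well, the mask needs work, and no MMP knockout will repair it. If only the MMP version leaks, I will suspect production when the blot shows cut protein and readout when it shows intact protein.

The first treatment is a marimastat titration, across both stages if I am unsure. Background falls as the dose rises, but some stays, perhaps because the drug misses certain MMPs or the dose is too low. I must clear it out before adding MMP-7.

If the remainder is too high, I will take the advice. I will electroporate Cas9 with three guides for each of the five genes, sort single cells, sequence every locus, and derive both my producers and my reporters from a confirmed clone.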